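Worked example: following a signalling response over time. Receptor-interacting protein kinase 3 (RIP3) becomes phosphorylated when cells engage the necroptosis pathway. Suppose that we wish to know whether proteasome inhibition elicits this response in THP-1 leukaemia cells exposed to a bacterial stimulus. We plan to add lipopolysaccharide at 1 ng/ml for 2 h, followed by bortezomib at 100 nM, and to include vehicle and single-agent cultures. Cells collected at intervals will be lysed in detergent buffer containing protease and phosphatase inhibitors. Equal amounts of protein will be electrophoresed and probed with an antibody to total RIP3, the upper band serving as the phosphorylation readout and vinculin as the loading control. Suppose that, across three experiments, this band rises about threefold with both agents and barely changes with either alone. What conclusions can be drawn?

Let's check the amounts first. A millilitre of 100 nM bortezomib contains 100 pmol, against roughly a few picomoles of proteasome per million cells, so the drug should not run out. Two hours also gives lipopolysaccharide ample time to signal.

Could our upper band be something else? RIP3 is about 57 kDa, and phosphorylation typically shifts it by a few apparent kilodaltons. Each ubiquitin adds about 8.5 kDa, usually producing a ladder or smear, which we could distinguish from a close doublet. A cross-reacting protein would have to run just above RIP3 and respond only to the combination. That is possible, but less likely than the familiar phosphorylation shift.

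Could we simply have more RIP3 because degradation has slowed? That would require roughly threefold accumulation, absent with bortezomib alone, and we would see the lower band rise too. Comparing upper with total RIP3 on these blots checks this.

We can reasonably conclude that bortezomib and lipopolysaccharide together raise the shifted, most likely phosphorylated, RIP3 about threefold, whereas neither does much alone. Collapse of the band with lambda phosphatase would confirm the assignment. This is consistent with pathway engagement, although claiming necroptotic death would require phospho-MLKL and cell death that depends on RIP3 or MLKL.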